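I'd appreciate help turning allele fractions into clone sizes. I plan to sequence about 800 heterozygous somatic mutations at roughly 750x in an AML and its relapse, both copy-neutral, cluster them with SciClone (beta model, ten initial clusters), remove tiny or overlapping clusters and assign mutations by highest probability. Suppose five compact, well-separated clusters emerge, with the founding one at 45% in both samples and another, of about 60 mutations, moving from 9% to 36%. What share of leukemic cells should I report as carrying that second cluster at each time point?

An allele fraction counts mutant copies among all copies sequenced, including those from normal cells. For heterozygous, copy-neutral mutations, the fraction of cells carrying them is twice that value. The founding cluster at 45% therefore implies about 90% leukemic cells in both samples.

Could the second cluster be a product of the beta model or the ten starting clusters? At 750x, sampling error per mutation is roughly 1 percentage point at 9% and 1.8 points at 36%. If these mutations simply belonged to the founding clone, they would scatter around 45% in both samples. Sixty mutations moving together from 9% to 36% are far beyond that noise. Model choices could alter tiny or overlapping groups, but reassigning a few mutations would barely move a compact, well-separated cluster. Copy-number changes, the other main way to mimic such a shift, are excluded by the stated conditions.

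Dividing by the founding fraction gives 9/45 and 36/45, so the second cluster should be reported in about 20% of leukemic cells in the initial AML and 80% at relapse. These correspond to 18% and 72% of all sampled cells, and include any descendant subclones that carry the same mutations.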